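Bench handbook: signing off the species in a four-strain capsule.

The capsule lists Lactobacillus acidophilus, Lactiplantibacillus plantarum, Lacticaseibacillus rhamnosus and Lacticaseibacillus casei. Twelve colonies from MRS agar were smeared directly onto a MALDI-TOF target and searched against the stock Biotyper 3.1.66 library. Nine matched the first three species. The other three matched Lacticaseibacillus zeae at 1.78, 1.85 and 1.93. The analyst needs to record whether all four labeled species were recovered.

Treat those three colonies as suspected L. rhamnosus, and leave the L. casei claim open.

1. Read each name together with its score. In this setup, L. zeae at 1.700–1.999 most often means L. rhamnosus. L. casei looks like the natural answer because it is the closest relative and has one reference spectrum against thirteen for L. rhamnosus. However, those thirteen entries do not ensure that L. rhamnosus matches itself.

2. Open the ranked matches. L. casei nearly tied with L. zeae well above 2.0 would tentatively favor L. casei. A weak L. zeae hit offers no such support.

3. Respot with 70% formic acid, because this may improve a weak spectrum.

4. Run L. rhamnosus PCR first, since it is the likeliest to settle the question. Choose primers known to exclude L. zeae and L. casei. Use L. rhamnosus as the positive control, with L. zeae, L. casei and L. paracasei as negatives to expose cross-reaction.

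5. If amplifiable DNA tests negative, run L. casei and L. paracasei assays, then housekeeping gene or genome sequencing. Checking that the DNA amplifies keeps a failed preparation from passing as a negative.

6. Confirm positives with an independent assay before renaming them, because the expectation rests on one laboratory's experience. Sequencing 16S can support L. rhamnosus but separates L. casei from L. zeae poorly.

7. Return to the label. Its L. rhamnosus listing supports the assignment, whereas listed L. casei often proves to be L. paracasei.

8. Search further before declaring L. casei absent, since twelve picks can miss a minority species. For 95% detection of a species forming a fraction p of colonies, pick ln(0.05)/ln(1−p) at random, which is 29 when p is 0.1. Also run PCR on pooled plate growth and capsule powder. A positive only in the powder suggests scarce or nonculturable cells.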